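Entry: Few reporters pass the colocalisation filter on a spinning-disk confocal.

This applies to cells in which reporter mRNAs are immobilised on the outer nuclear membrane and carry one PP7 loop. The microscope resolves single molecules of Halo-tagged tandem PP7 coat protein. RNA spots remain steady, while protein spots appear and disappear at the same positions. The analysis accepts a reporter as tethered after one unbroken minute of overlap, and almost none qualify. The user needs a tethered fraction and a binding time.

**Likely cause:** The filter outlasts normal binding. Nanomolar affinity notwithstanding, cellular visits last seconds (roughly 3.6 s for membrane-anchored RNA in U2OS), and successive molecules reuse the loop.

**Remedy:** Record every 2 s for 5 min and accept reporters with at least one 8 s overlap. Do not stitch gaps together, since that merges molecules. Time visits separately, using sparse label, frames about 0.3 s apart and no 8 s cutoff, because your arrangement may give a different mean.

**Check:** Treat signal loss as unbinding if the RNA persists, laser power hardly affects dwell, and a weaker loop shortens it.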